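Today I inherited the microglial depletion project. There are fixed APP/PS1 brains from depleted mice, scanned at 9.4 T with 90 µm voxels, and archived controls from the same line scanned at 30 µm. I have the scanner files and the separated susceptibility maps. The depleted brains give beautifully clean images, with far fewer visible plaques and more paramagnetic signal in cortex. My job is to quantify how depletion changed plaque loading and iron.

These maps arise from fitting each voxel's multi-echo signal with DECOMPOSE-QSM, so they depend on what the voxel resolves. Most plaques are mainly diamagnetic and narrower than 70 µm. At 90 µm I should expect a weaker diamagnetic component (DCS) and, less intuitively, a stronger paramagnetic one (PCS), even in unchanged cortex. I could also lose over half the apparent loading and nearly all the counts, however clean the images look. That would mimic our entire effect.

The controls therefore need rebuilding. I'll truncate their k-space to 45, 60 and 90 µm over the original field of view, then rerun unwrapping, background removal, per-echo inversion and decomposition with physically identical kernels. Binning the existing maps would hide the PCS rise.

With vessels and artifacts masked, I'll graph cortical PCS and |DCS| by resolution, since too little is known to borrow a correction. I'll detect plaques on DCS and divide their volume by cortical volume for loading. Only differences that persist with both groups at 90 µm count, and those still need amyloid and ferritin stains.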